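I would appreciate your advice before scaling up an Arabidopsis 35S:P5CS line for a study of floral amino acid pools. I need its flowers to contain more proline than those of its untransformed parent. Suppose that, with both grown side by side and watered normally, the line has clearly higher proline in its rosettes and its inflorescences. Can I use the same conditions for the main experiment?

Yes, you can. Extra treatment becomes relevant when a transgene fails to raise proline in flowers. That happens with 35S:P5CS2 in Col-0 plants homozygous for *p5cs1* and heterozygous for *p5cs2*, where mild salt watering restores the floral level.

Your comparison already covers this, because it includes inflorescences and a parent grown alongside. A clear increase there means the transgene is delivering at flowering, and salt would add a needless stress. Grow the larger batch beside its parent, sample flowers at matching stages and stay with plain water.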